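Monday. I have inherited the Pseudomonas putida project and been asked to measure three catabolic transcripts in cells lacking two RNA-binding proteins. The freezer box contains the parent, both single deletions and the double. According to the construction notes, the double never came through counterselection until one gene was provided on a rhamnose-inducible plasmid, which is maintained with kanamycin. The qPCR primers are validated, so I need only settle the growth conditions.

I could just omit rhamnose, but then a small effect might reflect promoter leak, and a large one might reflect kanamycin or plasmid burden. Has anyone shown that these cells need the plasmid? The notes only show that they were hard to isolate, which recombination bias could explain.

So I will save a stock and try curing. I will dilute three cultures 1:1,000 daily in plain LB, replica plate colonies from each passage and take the earliest kanamycin-sensitive ones. PCR must show both deletions, no plasmid and no internal fragment of the supplied gene.

Three agreeing clones could all carry one old mutation, so I need genomes for the parent and intermediate as well as theirs. Any stray mutation gets two tests. I will restore the gene, confirm expression and watch for worse growth, then disrupt it in the parent and check my transcripts.

After that I can compare RNA and growth across plasmid-free strains without additives. If the plasmid persists while wild type sheds it, or the clones are very sick or suppressor-dependent, I will deplete and blot for residual protein.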